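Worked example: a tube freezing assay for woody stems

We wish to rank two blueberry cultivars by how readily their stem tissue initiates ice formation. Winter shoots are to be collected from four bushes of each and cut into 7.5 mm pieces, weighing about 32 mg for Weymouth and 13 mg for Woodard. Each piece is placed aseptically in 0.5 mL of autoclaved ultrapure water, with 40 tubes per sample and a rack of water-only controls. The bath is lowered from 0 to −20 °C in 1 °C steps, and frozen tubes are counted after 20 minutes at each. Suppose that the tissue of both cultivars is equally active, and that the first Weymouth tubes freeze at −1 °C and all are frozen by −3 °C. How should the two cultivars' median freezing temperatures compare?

A tube freezes when its most active nucleus acts, so a larger piece has more chances to freeze early. With equal activity per milligram, Weymouth carries 32/13, or about 2.5 times, as many nuclei per tube. If surface area matters instead, the factor is nearer 1.6 to 2.5. The question is how much cooling makes up that difference.

The frozen fraction is 1 − exp(−n), where n is the mean number of active nuclei per tube. A few tubes frozen out of 40 at −1 °C implies n of roughly 0.03 to 0.1, while all frozen at −3 °C implies roughly 4 or more. Active nuclei therefore increase at least about sixfold to twelvefold per degree. A 2.5-fold deficit is recovered with roughly 0.4 to 0.5 °C of further cooling, or less if the curve is steeper. A shift of several degrees would need a shallow curve, which these observations contradict.

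Thermal lag is also minor. Half a millilitre equilibrates in a liquid bath within a few minutes, against a 20 minute hold, and the extra 19 mg of tissue adds only a few percent to the heat capacity. Clean water usually freezes far below this range, so it will not compete.

The medians should be nearly the same, both around −2 °C, with Woodard perhaps up to half a degree colder. They will fall on the same or adjacent steps. The assay is sound at its 1 °C resolution, although so small a gap should not be used to rank the cultivars.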